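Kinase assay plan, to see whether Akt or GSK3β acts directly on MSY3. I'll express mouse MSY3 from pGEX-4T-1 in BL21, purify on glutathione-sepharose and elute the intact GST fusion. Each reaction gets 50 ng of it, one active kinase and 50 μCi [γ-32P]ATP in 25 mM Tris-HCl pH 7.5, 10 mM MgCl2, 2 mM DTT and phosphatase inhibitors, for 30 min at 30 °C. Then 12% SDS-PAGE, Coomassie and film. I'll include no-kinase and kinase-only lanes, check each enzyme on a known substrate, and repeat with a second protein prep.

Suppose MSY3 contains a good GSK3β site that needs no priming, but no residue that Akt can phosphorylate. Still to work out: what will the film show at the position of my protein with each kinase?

The film reports covalently attached 32P, so a band at the fusion's position requires a site that the kinase can use. GST adds about 26 kDa to MSY3, which should put the fusion at roughly 60–75 kDa, and I can locate it by aligning the film with the Coomassie gel and markers.

Protein made in BL21 will lack the priming phosphates that many GSK3β substrates need. This site needs none, so it should be usable as purified. My 50 ng is a little under 1 pmol, which will stain faintly but is ample for autoradiography with 50 μCi of label.

Since the tag stays on, could Akt label GST and make MSY3 look like a substrate? It would need an accessible site resembling R-X-R-X-X-S/T. Neither GST nor the thrombin linker in this vector supplies that motif, and GST is a routine carrier for Akt substrate peptides because it contributes so little signal. With only 50 ng present, tag labelling is not a realistic source of a convincing band.

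Any kinase autophosphorylation will also appear in the kinase-only lanes, so I can assign those bands. The no-kinase lane should be blank. Labelling of the known substrates will confirm that both enzymes are active, which makes a negative Akt result meaningful, and the second prep should give the same pattern.

With GSK3β, the film will show a clear radioactive band at the position of GST-MSY3. With Akt, it will show no labelling there above the control lanes.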